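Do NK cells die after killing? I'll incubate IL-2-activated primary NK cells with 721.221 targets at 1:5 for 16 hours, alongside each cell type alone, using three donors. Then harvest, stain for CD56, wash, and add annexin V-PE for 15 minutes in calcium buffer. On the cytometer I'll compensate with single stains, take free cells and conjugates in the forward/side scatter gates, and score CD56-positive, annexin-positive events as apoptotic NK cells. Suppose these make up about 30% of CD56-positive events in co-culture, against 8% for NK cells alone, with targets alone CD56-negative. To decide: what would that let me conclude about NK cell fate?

Consider what one of your NK cells experiences. Surrounded by five susceptible targets, it binds one, delivers its granules, and may stay attached as the target exposes phosphatidylserine. Over 16 hours it can repeat this and pick up membrane fragments from its victims. Pelleting then presses it against dying cells again, and the calcium buffer supports adhesion while annexin binds.

At the laser, a healthy NK cell attached to a dying target is one event, with CD56 from the killer and annexin from the victim. Your gate deliberately includes these conjugates. Only about a quarter of otherwise negative NK events would need to carry a dying target or its fragments to turn 8% into 30%, which is quite plausible here. Neither the separate cultures nor compensation can reveal this, because both signals are real and the pairing only occurs in co-culture.

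NK cells can undergo activation-induced death, especially after IL-2, so some of the increase may be real. However, this readout cannot tell you how much, and it doesn't identify which cells have killed.

You could conclude only that more CD56-positive events carry exposed phosphatidylserine, and I'd expect attached target material to contribute substantially. To measure NK death, prelabel the targets, dissociate conjugates with EDTA, and wash back into calcium buffer before adding annexin. Score target-label-negative NK singlets with a viability dye and active caspase-3 in a parallel stain, and use counting beads to measure NK loss. Imaging the double-positive events would show which cell is dying, while time-lapse would establish whether death follows killing.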